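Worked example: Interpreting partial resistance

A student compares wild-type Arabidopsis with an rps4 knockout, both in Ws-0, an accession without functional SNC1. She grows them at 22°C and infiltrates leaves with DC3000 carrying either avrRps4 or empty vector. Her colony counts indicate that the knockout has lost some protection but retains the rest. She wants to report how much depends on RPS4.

In Columbia, 22°C can hide an RPS4 defect that is plain at 24°C, partly because SNC1 compensates in cooler plants. Her plants lack that backup, so the ordinary reading stands: RPS4 supplies part of the resistance.

For each genotype, she subtracts the mean log10 count with avrRps4 from that with empty vector. She reports the wild-type value minus the knockout value as the nonredundant contribution in Ws-0 at 22°C. Laboratories disagree about the Columbia effect, so readers using that accession should check both temperatures themselves.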